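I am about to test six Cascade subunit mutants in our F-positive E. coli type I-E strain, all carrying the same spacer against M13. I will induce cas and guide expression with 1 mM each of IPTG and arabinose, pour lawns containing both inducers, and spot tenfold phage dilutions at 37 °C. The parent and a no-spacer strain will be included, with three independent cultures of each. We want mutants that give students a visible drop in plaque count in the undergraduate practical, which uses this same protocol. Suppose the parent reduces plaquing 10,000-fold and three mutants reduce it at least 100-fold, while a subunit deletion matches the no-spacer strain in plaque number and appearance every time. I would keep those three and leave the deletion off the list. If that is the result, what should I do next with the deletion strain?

Your parent strain's 10,000-fold reduction shows that the inducers, the spacer and the phage are all behaving as intended on these plates. The three useful mutants show that the assay also detects protection well short of the parent's. Against that background, a deletion that matches the no-spacer strain in three independent cultures is unlikely to be a failed assay, and losing a subunit needed to assemble a working Cascade is an ordinary reason to lose interference.

Strong induction can do more than supply the defence machinery, because it can also burden the cells. That matters with M13, whose plaques are zones of slowed growth, so a sluggish lawn can make them hard to see. Poor F pilus expression would likewise reduce plaquing. Both problems would tend to make a strain look protected, however, and your deletion gives the full count with normal plaques. There is no sign that either is distorting its result.

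Could it retain a little activity? Spotted tenfold dilutions might miss a twofold effect, and unchanged plaque appearance makes partial protection less likely without excluding it. A more sensitive assay, or different expression levels, might reveal something. Your students will be using this very protocol, though, and an effect you cannot see in any replicate will not give them a visible drop.

It is also possible that the strain has a second defect, such as a damaged guide construct, so that the deletion is not the only reason it fails. You would need complementation before claiming that this experiment proves the subunit essential. For choosing teaching strains, the cause makes no difference, since the strain you actually have would perform the same way in class under either explanation.

I would be confident in the selection you propose, and I would do no more experiments on the deletion. Record it as giving no detectable protection under the practical's conditions, leave it off the list, and go ahead with the three mutants that reduce plaquing at least 100-fold.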